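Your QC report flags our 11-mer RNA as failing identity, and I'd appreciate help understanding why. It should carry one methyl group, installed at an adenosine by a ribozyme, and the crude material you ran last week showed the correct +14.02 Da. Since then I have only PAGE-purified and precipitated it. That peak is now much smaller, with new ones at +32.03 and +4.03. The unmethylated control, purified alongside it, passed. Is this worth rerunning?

Rerunning the same tube is unlikely to help. Your methylation appears to have worked, but the product is probably N3-methyladenosine that has partly ring-opened during purification, leaving too little of the expected mass to pass.

Methylation at N3 makes C2 electrophilic, so water attacks and opens the six-membered ring. The +32.03 peak is that formamide, your product plus water (18.01 Da), and +4.03 is that species minus CO (27.99 Da), an aminoimidazole that still carries your methyl. A mixture of all three forms is expected after PAGE, while the unmethylated control would be unaffected. A warm gel at pH 8.3 and a long elution could drive both steps, although which part of the workup is responsible is uncertain.

If your ribozyme targets N3, this all fits, but mass alone does not prove the position, since N7-methylpurines can also ring-open. N1-methyladenosine mainly rearranges to N6-methyladenosine without changing mass, and N6 or ribose methylation should survive PAGE. If you expected one of those, check the assignment, including possible N7 methylation of a neighbouring G.

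If you need the intact methylated base, I would do the following:

1. Start from retained crude or a fresh reaction, since the deformylated material cannot practically be restored. Keep the reaction as short, and its pH as low, as conversion allows.
2. Try ion-pair reversed-phase or anion-exchange HPLC at room temperature and pH 6 to 6.5, checking on a small portion that the ring survives. Desalt promptly, avoid heated drying, and store at −80 °C. Avoid strong acid too, which promotes depurination.
3. If you need PAGE, skip heating the sample, run a cool gel in a near-neutral buffer, and elute for an hour or two at 4 °C in ammonium acetate at about pH 6.
4. Submit the crude and purified samples together, listing all three masses, plus some crude held in TBE at 37 °C overnight. Growth of both new peaks in that aliquot would implicate the buffer conditions.

Keep the failed sample, because MS/MS could use those shifts to locate the modified residue. If you only need the methylation yield, count all three peaks as product. If even gentle purification damages the product, use freshly desalted crude where your experiment allows.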